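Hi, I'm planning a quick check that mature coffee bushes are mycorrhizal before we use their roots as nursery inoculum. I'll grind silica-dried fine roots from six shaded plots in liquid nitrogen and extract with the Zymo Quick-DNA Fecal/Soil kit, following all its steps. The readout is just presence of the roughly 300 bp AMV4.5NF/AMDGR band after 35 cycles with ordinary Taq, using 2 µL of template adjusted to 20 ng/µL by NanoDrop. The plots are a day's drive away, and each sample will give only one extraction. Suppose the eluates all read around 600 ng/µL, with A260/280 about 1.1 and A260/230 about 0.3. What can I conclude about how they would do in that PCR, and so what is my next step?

A reading of 600 ng/µL means an absorbance of about 12 at 260 nm, and your ratios put it near 11 at 280 and 40 at 230. DNA alone cannot give that shape. Something else is contributing heavily, so you would not know the DNA concentration.

Coffee roots are rich in phenolics, which absorb there and can inhibit Taq. However, you will have used the kit's inhibitor removal filter, and reagent carryover can also distort the spectrum. Similar readings across six plots would fit a contribution from the procedure. Absorbance cannot tell a harmless contaminant from a potent inhibitor, so these numbers do not predict failure.

Adjusting to a nominal 20 ng/µL means diluting thirtyfold, and putting 2 µL into a 25 µL reaction takes the contaminants down nearly four hundredfold overall. With much less dilution, inhibition could outweigh the extra template. With much more, you would eventually run out of fungal targets.

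You probably sit between those limits. Even if the eluate holds only 5 ng/µL of real DNA, each reaction gets about 0.3 ng. The fungus is a small share of that, but the target is multicopy, and 35 cycles should be enough for well-colonised roots. A short amplicon also tolerates the shearing from grinding. Further cleanup would risk losing irreplaceable DNA to fix a problem you have not yet seen, while a PCR uses almost none.

So go ahead with the PCR on a thirtyfold dilution of a small aliquot, and keep the remaining eluate frozen. I think bands are more likely than not, and I am confident that the readings alone would not justify cleanup or another drive. Include a no-template control, and for any sample that stays blank, repeat it with a little template from one that amplified, alongside that template alone. If the added template fails only in the mixture, you have inhibition. If it amplifies, the blank means too little target, which still would not prove the bush lacks mycorrhizae.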